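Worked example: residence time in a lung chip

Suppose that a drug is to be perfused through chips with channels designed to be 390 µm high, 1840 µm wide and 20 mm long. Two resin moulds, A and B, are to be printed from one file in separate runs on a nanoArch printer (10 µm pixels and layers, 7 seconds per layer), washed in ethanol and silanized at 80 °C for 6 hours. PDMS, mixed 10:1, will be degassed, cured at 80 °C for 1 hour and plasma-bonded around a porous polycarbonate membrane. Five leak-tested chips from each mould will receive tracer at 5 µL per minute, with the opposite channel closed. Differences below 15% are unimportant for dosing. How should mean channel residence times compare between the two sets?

We start with mean residence time as volume divided by flow. The channel holds 0.39 × 1.84 × 20 mm, or about 14.4 µL, so at 5 µL per minute we get 2.9 minutes. With flow imposed, a 15% difference needs a 15% change in volume.

Could separate print runs give us that? We would need about 60 µm in height, which is six layers, or 280 µm in width, which is 28 pixels. A rough run-to-run error of 10–20 µm gives only 3–5% in height and about 1% in width. Any consistent printing bias or PDMS shrinkage affects both sets.

Could resin residues inhibit curing and distort one set? Both moulds get the same wash and long, hot silanization, and a defective layer tens of micrometres thick would show up as tackiness or failed bonding.

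We might also wonder about tracer crossing the membrane. Closing the opposite channel prevents sustained cross-flow, although diffusion into it, if filled, can add a tail and lengthen the measured mean. That exchange should be alike in both sets.

We should therefore expect A and B to be equivalent for dosing, with nominal channel residence times near 2.9 minutes and a difference of a few percent, well within 15%.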